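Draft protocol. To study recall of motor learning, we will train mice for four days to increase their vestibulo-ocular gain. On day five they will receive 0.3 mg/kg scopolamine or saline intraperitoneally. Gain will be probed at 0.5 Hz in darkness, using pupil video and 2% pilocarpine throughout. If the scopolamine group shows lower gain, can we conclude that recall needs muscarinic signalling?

Comments. Not yet, since the signalling under test is also what makes the readout possible. Blocking a receptor throughout the body interferes with any technical aid that uses it, and the resulting measurement fault arrives together with the biological effect.

Pilocarpine needs the iris sphincter's muscarinic receptors. On day five, only the scopolamine mice will have those blocked, so their pupils will be oversized and their gains unreliable. An artefact could be read as forgetting. Pilocarpine must be supplemented by reducing adrenergic dilation, an approach supported so far by reported experience.

1. Add brimonidine 0.2%/timolol 0.5% to pilocarpine for every group and session, including pretraining baselines.
2. Pilot it under scopolamine in darkness. Try 1–2 μL at injection, 1–2 μL of pilocarpine five minutes on, and recording after another fifteen minutes.
3. Check alertness against saline mice given pilocarpine alone, because absorbed brimonidine can sedate and lower gain.
4. Include untrained scopolamine and saline mice with the same two drops, because scopolamine lowers even well-tracked gain without any learning involved.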